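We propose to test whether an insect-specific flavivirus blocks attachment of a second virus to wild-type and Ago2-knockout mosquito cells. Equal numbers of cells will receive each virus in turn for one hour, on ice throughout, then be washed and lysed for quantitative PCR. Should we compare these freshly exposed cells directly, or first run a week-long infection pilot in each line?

Unequal amounts of cell surface would be the usual objection, but your matched numbers cover that. The design does resemble those in which a treatment gradually ruins the cells being measured. Cerebellar interneurons given a calcium indicator vector, for example, can die of unknown causes before imaging begins. In exclusion assays, days of acute infection can injure RNAi-deficient cells, probably exaggerating suppression and leaving Ago2's role unreadable.

That injury, however, needs the first virus to replicate over time. Your cells spend two hours on ice, where it cannot replicate, and are then lysed. A week-long pilot would describe a stage that they never reach. Take the direct comparison, and express bound challenger RNA relative to challenge-only wells within each line.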